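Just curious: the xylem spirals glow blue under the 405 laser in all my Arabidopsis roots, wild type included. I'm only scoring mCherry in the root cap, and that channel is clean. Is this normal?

Yes, that's completely normal. The spirals are the lignified wall thickenings of the protoxylem, and lignin naturally fluoresces blue under UV or 405 nm light. Seeing it in wild type confirms that it has nothing to do with your construct.

It won't affect your scoring, since mCherry is excited and detected at much longer wavelengths and the root cap has no xylem. Carry on as you are, and if you don't need the 405 laser for anything else, switch it off to spare the roots some light exposure.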